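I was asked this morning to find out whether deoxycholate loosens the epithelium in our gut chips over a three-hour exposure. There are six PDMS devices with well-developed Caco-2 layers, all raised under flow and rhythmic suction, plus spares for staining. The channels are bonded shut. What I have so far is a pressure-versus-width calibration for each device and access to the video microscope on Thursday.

I should time each chip's recoil after sudden venting and compare it with the same chip stripped of cells. Comparing stretched widths would mostly tell me about silicone. The cells add too little stiffness to show there, but they can draw a recovery of around 0.7 s out to around a second.

Once I've checked that the calibrations are linear, I'll settle each chip at 10% strain, vent, and capture six seconds at twenty frames per second. Fitting ε(t) = ε_rest + A·exp(−t/τ_c) beyond the initial jump gives the retardation time, provided the residuals look random. Three chips get bile acid and three get vehicle, with repeated releases every half hour.

Afterward come an hour of trypsin, a look to confirm removal, and the baseline videos. I mustn't touch the tubing, since its lag is part of that baseline.

Loosening should move τ_c toward baseline by more than my replicate scatter. Not every lab sees this effect, so I'll check that my vehicle chips speed up when stripped, and stain junctions in matching spares.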